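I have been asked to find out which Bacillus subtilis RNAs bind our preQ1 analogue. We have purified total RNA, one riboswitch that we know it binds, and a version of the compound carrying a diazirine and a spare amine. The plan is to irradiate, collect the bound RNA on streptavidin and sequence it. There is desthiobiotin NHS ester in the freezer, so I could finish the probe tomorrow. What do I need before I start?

That amine should get 4-pentynoic acid NHS ester instead. Desthiobiotin or its linker seems to touch RNA weakly, and irradiation would fix those contacts, possibly burying my riboswitch in background. Clicking the tag on later will cost about half my material, but sequencing depends on contrast, so I will accept that.

I also need a matching diazirine-alkyne without the ligand. Each probe gets 30 minutes with 5–10 µg of refolded RNA, then 15 minutes at 365 nm. After precipitation, I will click for an hour at 37 °C with 0.1 mM desthiobiotin azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM ascorbate. Then I will precipitate, denature, capture, wash and elute.

First I will titrate over 10–100 µM by RT-qPCR, choosing the best ratio of riboswitch to two unrelated transcripts. Free ligand should lower only the riboswitch. Seeing it fall is insufficient, because a sticky probe can do that too.

Then I can sequence triplicates against the control. The evidence covers just one ligand–riboswitch pair, so my pilot matters.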